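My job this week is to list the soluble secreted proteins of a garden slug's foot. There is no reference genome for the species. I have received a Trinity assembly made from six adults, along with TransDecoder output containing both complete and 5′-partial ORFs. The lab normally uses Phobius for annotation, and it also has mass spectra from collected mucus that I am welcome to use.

What matters most is that none of these starts has been verified. TransDecoder can choose an overly early methionine, or translate from the transcript's edge when no in-frame stop blocks it. Either error puts spurious residues ahead of a signal peptide, which Phobius may then call a transmembrane helix. Filtering straight away would throw out real mucus proteins, so I will work in this order.

1. I will run Phobius on everything. A complete ORF can have the wrong start, and a partial one can contain the entire protein.
2. I will select proteins that have no signal peptide but have a helix beginning within about 70 residues.
3. From each helix, I will walk upstream to the first methionine I meet, preserving the hydrophobic core. I will delete everything before that methionine and log the change. If I find none, the protein is unresolved.
4. I will rerun Phobius and adopt only the starts that now yield a signal peptide.
5. I will merge these flagged rescues with the first-pass positives, and only then exclude proteins with remaining helices.

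The support for this is only practical observation, and the window is untested. I will plot the fraction rescued against original helix position and extend the window if rescues persist at its boundary.

Trimming can also disguise a true anchor, a particular worry across an unfiltered proteome. I want homologs that start nearby, no conservation in the deleted stretch, and a second predictor agreeing on cleavage. I will search the spectra against untrimmed sequences, because peptides from a deleted stretch would count against my edit.

Finally, I will estimate what one pass would have lost as rescued / (rescued + first-pass positives). My list will still miss signal peptides that were never assembled and proteins exported without one.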